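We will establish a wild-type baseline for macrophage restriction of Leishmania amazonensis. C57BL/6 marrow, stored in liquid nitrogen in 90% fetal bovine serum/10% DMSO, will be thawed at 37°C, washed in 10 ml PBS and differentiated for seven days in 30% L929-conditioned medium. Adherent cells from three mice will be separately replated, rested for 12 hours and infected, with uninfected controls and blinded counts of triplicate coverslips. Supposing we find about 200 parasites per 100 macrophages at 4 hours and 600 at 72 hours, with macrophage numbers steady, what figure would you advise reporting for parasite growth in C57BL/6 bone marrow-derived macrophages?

Let's start with the counts. We go from two parasites per macrophage at 4 hours to six at 72 hours. Macrophage numbers are steady, so loss of lightly infected or uninfected cells is unlikely to be inflating that ratio.

Could freezing the marrow have made the macrophages unusually permissive? The cells exposed to DMSO are precursors. If we thaw roughly 1 ml into 10 ml, we reach about 1% DMSO, and removing the supernatant and plating takes that to a few hundredths of a percent or less. The survivors then divide and differentiate for seven days under the M-CSF in the conditioned medium, and rest again after replating. To change our reading, an injury would have to persist through all that and substantially alter parasite handling in their descendants. We would expect freezing mainly to reduce yield, with the resulting macrophages behaving much like those from fresh marrow.

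Could late uptake be masquerading as growth? It would need to supply four extra parasites per cell, twice the initial load, to explain the whole rise. With the usual wash to remove free parasites at 4 hours, that is unlikely. Meanwhile, tripling over 68 hours is about 1.6 doublings, which is quite reasonable for L. amazonensis in unactivated macrophages, including those from C57BL/6 mice. Our counts combine replication with any killing, so we should call the result net growth.

We should report an approximately threefold net increase in parasite burden between 4 and 72 hours, from 200 to 600 per 100 macrophages, calculating the ratio for each mouse and giving the mean and spread across the three. That is a sound wild-type baseline under these conditions, with the use of cryopreserved marrow stated in the methods.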